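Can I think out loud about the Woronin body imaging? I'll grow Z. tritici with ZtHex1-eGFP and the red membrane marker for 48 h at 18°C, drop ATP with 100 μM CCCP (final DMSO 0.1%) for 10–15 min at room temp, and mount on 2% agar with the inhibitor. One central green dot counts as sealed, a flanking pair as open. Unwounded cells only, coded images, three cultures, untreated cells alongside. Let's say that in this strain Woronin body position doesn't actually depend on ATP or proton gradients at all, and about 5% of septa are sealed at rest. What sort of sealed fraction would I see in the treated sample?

I'll follow a cell through the treatment. Within the first few minutes, CCCP collapses its proton gradients, ATP falls and motor-driven traffic stops. By the stated assumption, its Woronin bodies stay where they were. It then moves onto agar containing inhibitor, so it doesn't recover before imaging. Neither 0.1% DMSO nor a short spell at room temperature should injure it.

I do wonder about acidification, because the cytosol and organelles will drift towards the external pH and eGFP may dim. To inflate the sealed count, that would have to erase one dot of a pair and leave the other looking central. Both sides experience much the same conditions, though, and a surviving flanking dot would still sit off the red septal line. I'd expect fainter pairs, or at worst some unscorable septa, with little conversion of open to sealed.

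Could the cell be wounded during mounting, triggering real plugging? That can happen, but the agar cushions it, damaged cells are excluded, and untreated cells get the same handling. CCCP makes membranes permeable to protons without tearing them open, so I wouldn't expect the rush of cytoplasm that follows rupture. Even ten extra percentage points would require hidden injury beside about one septum in ten, specifically in the treated sample, which seems unlikely after so short an exposure.

I'd therefore expect about 5% sealed in the treated sample, indistinguishable from untreated cells apart from counting scatter. A large rise would be evidence against the assumed independence.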